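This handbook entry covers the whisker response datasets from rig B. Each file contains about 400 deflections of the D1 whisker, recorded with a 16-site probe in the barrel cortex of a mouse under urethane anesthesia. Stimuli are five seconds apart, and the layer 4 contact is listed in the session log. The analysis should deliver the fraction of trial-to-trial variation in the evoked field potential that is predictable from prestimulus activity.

The standard analysis uses onset level and the ratio of 1–5 Hz to 1–50 Hz power, and its weakness is that this band understates predictability in awake animals. Waking states differ over a broader range, so awake recordings need the numerator tuned out to at least 40 Hz. These mice were under urethane. The convention was built for anesthetized cortex, so apply it as usual.

1. Assign 30% of trials to a test set before fitting anything. Scores from fitted trials are optimistic.
2. Take the logged layer 4 contact, cut out the first 25 ms after each deflection, and subtract the voltage at onset. This separates the early response from its starting offset.
3. Derive two principal components from the training responses. Their weights describe each waveform compactly.
4. Calculate level by averaging the 10 ms before onset and subtracting the average from 1000 to 200 ms before onset. This indicates where the stimulus fell in the slow oscillation. Use only causal filters, because others leak the answer into the predictor.
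5. Divide 1–5 Hz power by 1–50 Hz power for the two seconds before onset. This captures the slow waves that mark synchronization in this preparation.
6. Train a support vector machine to assign each weight to a quintile from level and ratio. Rebuild waveforms from the predicted quintiles' means so that they can be compared with the recorded ones.
7. On the test set, compute 1 − (summed squared prediction error / summed squared deviation from the mean response). This measures improvement over always guessing the average.
8. Resample trials for a standard error, and repeat with shuffled pairings. Shuffling should remove all predictive power.

Enter the score with its band and anesthetic so that later comparisons are fair. There is no reason to assume that a wider band would improve it.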